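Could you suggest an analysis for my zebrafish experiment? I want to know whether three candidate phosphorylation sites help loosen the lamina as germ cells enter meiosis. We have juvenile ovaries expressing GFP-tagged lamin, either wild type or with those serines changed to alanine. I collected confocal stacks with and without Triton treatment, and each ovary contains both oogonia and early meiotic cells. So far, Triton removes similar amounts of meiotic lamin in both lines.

Your untreated ovaries deserve the closest look. A partial mutant may keep enough phosphorylation for detergent to remove its lamin, yet too little to move lamin into the nuclear interior normally.

1. Stage untreated nuclei by chromosome appearance, choosing interphase oogonia as the reference.
2. Take one equatorial slice per nucleus, since a projection blends the compartments. Confirm that the interior is brighter than background.
3. From mean intensities, compute Q = (rim − background)/(interior − background).
4. For each ovary, divide mean early meiotic Q by mean oogonial Q to obtain D.
5. Compare D between lines, using one ovary per fish and pilot variance to set fish numbers.

If wild-type D is below 1 and mutant D is closer to 1, the sites contribute to redistribution despite the similar Triton response. Report both measurements, ideally with an extraction-resistant control.

This approach rests on limited C. elegans evidence, so first check that your wild-type fish show the drop at all. It does not establish that the serines are phosphorylated.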